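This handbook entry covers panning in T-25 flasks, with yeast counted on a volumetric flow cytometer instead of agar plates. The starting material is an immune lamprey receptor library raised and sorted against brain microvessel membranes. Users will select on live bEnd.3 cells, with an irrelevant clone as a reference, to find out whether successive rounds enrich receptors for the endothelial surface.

Pass the library through a flask of bEnd.3 matrix before every cell selection, including the first. These pools can initially yield around three times more on decellularized matrix than on cells. An irrelevant clone in a cell flask cannot expose that preference, however precisely you count.

1. Grow bEnd.3 cells to about 90% confluence, then maintain them for 4–6 days in 5% dextran sulfate of about 500 kDa. This promotes matrix deposition.
2. Decellularize without enzymes, to spare the matrix proteins, and confirm that matrix remains. A bare flask offers no matrix to subtract on.
3. Move to 4°C for all binding and washing. Block the matrix flask and a normally cultured, confluent flask for 30 minutes in PBS with 1% BSA to reduce nonspecific sticking.
4. Add about 2.1 × 10⁷ induced yeast to the matrix flask, or 0.85 × 10⁶ per cm². Rock for two hours so that matrix binders can attach.
5. Collect unbound yeast with two washes, since these are your candidates. Reserve a counting aliquot and transfer the rest immediately to the cells.
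6. Rock for two hours, wash three times to remove loose yeast, and recover those bound for regrowth.
7. Recover the matrix-bound yeast separately for counting. Divide each flask's output by its own input, because the two inputs differ.
8. Repeat with both flasks each round and compare the fractions. A greater than tenfold preference for cells can develop within three rounds. Cell selection may account for much of it, as delayed, collagen-only and omitted subtraction have not been tried alongside this procedure.
9. Before dropping the matrix flask, test equal samples in parallel on matrix, cells and blocked empty wells, in triplicate, with the irrelevant clone. Pan directly if only cells exceed both controls and staining shows that matrix withstood washing. With any other outcome, keep the matrix flask.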